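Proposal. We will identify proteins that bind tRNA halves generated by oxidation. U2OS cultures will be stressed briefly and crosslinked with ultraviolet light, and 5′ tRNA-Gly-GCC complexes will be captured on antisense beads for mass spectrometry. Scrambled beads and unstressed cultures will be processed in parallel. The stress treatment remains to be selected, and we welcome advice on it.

Review. Most readers will ask about sticky proteins, but your scrambled beads already address that. I would concentrate on the fact that the bait is defined by its origin. When different routes yield the same molecule, purification cannot reveal which one operated, so every later claim rests on how it was induced.

You might naturally choose arsenite. It separates RNases from their inhibitor RNH1, but the antioxidant N-acetylcysteine (NAC) prevents neither this nor the resulting cleavage. You could end up publishing partners of "oxidation-induced" halves with no evidence that oxidation induced them. Bait would also be limited, because arsenite doesn't detectably inhibit RTCB, the ligase whose oxidative inhibition lets halves accumulate. Peroxide does inhibit it, but releases no detectable RNase and would give you little to capture.

I recommend specifying 100 µM menadione for two hours. It acts at both points, yields plentiful halves, and loses its effect with NAC. Experience is not uniform across laboratories, so budget for a preliminary northern blot of vehicle, 5 mM NAC, menadione, and menadione plus NAC. Strong halves should appear only with menadione alone. Add a non-thiol antioxidant, because direct reaction between NAC and menadione could mimic rescue. If both antioxidants protect, scale up, and carry a rescued culture through to mass spectrometry.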